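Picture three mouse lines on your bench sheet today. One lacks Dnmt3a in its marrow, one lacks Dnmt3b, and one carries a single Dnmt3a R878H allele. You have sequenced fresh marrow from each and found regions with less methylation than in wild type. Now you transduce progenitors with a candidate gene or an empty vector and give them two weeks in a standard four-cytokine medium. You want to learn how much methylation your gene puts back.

Start by asking where each empty-vector culture will end up. You might say it stays put, or slips as the cells divide. For the Dnmt3a knockout, little change is right. But the other two go up. Both still have functioning DNMT3A, even the line with the dominant-negative allele, and we think culture holds that enzyme at high levels.

Take some imaginary numbers. Fresh mutant is 30%, wild type is 70%, and the control rises to 50%. Your gene gives 60%. Measured from fresh marrow, you would claim three quarters of the defect, yet the gene added only ten points. Divide treated minus control by wild type minus control, and you get its real contribution, which is half of what remained.

Notice also that your window shrank from forty points to twenty. With equal noise, half the effect costs four times the animals, so power against the cultured control.

The mechanism is inferred, and the observations are few. Run your own empty-vector pilot for the full two weeks before you commit the mice.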